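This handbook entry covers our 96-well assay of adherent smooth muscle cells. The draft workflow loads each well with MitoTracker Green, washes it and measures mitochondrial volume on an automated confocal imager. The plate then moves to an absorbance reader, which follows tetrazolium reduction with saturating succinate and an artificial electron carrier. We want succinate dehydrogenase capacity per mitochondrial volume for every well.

1. Replace the dye with CellLight Mitochondria-GFP, applied at the manufacturer's dose for 24 hours at 37 °C. MitoTracker Green can suppress this enzyme despite washes and the carrier, whichever instrument reads the colour.
2. Check labelling coverage, because untransduced cells also contribute absorbance.
3. Include unlabelled wells and confirm that their rates match. GFP appears to spare activity, but supporting evidence is slim.
4. Keep one label across plates, since GFP gives larger volume estimates than MitoTracker.
5. Repeat any dye-loaded runs with unstained sister cultures, because no established factor corrects them.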